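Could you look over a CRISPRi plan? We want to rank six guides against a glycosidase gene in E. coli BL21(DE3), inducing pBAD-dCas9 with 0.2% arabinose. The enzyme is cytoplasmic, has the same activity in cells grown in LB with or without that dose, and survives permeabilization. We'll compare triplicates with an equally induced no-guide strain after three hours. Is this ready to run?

I paused over your baseline, since it receives a substantial treatment of its own. If that treatment lowers the readout, less remains for the intended intervention to remove. In Chlamydia-infected cells, for instance, merely changing the medium to deliver a compound partly suppresses the histone marks that the compound is meant to reduce.

Arabinose can do this in CRISPRi. At 0.2% it holds down gusA, probably by catabolite repression, and blurs the differences between guides, so that screen is best started on uninduced pBAD. But the trouble requires a target that responds to the sugar, and your enzyme's activity is the same either way. Your control keeps its full signal.

Go ahead with 0.2% in every culture, and rank the guides by dividing control activity by guide activity.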